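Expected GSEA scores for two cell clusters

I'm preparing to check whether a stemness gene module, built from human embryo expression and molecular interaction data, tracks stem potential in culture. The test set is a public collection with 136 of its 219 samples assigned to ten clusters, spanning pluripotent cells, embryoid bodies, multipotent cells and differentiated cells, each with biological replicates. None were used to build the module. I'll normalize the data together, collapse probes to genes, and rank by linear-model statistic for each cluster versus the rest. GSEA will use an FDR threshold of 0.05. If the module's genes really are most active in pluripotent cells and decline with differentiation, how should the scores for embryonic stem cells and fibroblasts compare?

I imagine an embryonic stem cell in its colony, receiving the signals that keep its pluripotency network running. At harvest it may spend some minutes being rinsed, detached and pelleted. That can induce stress transcripts, but dismantling its identity takes many hours to days, so it should still be pluripotent in its RNA when lysed. A fibroblast goes through similar handling with its pluripotency genes stably silenced and its matrix genes active. It may be dividing, and so share some growth genes with the module, but that would erase the contrast only if the module mostly measured proliferation, contrary to the supposition that it declines with differentiation.

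A cell in an embryoid body has a less settled history. It has spent days drifting out of pluripotency, at a pace depending on its position and the protocol. I could therefore get a score for that cluster that is peculiar to this collection. But those samples enter my two comparisons only as part of the rest. To reverse either sign, they would have to move that pooled reference above the stem cells or below the fibroblasts. An intermediate population among ten clusters is very unlikely to do that, although it could shift the magnitudes a little.

Against a reference containing differentiated cells, the module's genes should gather near the top of the stem cell ranking. Against a reference containing pluripotent cells, the same genes should gather near the bottom of the fibroblast ranking.

I therefore expect a strongly positive normalized enrichment score for embryonic stem cells and a negative one for fibroblasts, with both likely to pass an FDR of 0.05. The magnitudes need not be symmetrical, and the negative score means lower expression than in the other samples. The planned comparison should show this as it stands.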